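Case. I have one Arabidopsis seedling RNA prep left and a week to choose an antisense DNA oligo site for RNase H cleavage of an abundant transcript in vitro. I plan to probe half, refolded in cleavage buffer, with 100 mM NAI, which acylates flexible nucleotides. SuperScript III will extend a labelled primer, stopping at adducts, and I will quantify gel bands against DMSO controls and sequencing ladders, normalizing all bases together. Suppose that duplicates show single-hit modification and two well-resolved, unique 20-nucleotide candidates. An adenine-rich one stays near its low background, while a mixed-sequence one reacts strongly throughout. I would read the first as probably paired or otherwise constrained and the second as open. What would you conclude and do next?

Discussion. Pooling all bases for normalization makes me wonder whether composition could have created this contrast. NAI acylates the ribose 2′ hydroxyl, so it can report on all four nucleotides, but not equally. From what I know of the reagent, unpaired adenines tend to react well and cytosines poorly. That bias would favour signal in the adenine-rich stretch, so its silence makes constraint more believable. Strong reactivity throughout a mixed sequence is likewise hard to explain through base preference.

Could the enzyme be hiding adducts by reading through them? SuperScript III under ordinary extension conditions stops well at these bulky modifications, and I see no reason for it to miss a whole adenine-rich window. Could extension have died out before reaching that window? Single-hit modification and well-resolved candidates argue against that. Natural pauses or degradation could mimic strong reactivity at the other site, but they would also appear in the DMSO lanes.

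The quiet stretch might be stacked or held in tertiary contacts instead of being paired. The proposed wording already allows for that, and resolving it would not change which site I prefer.

Does flexibility translate into oligo binding? It does not guarantee it, since a reactive loop can be awkward to hybridize to, but twenty reactive nucleotides offer ample room to start a duplex. The RNA was refolded in cleavage buffer and will be cut in vitro, so its structure inside the seedling is irrelevant. Both sites are unique, and the mixed sequence should also form a more stable hybrid than adenine-rich RNA would with thymine-rich DNA.

None of these objections overturns the reading, and I am fairly confident in it. The adenine-rich site is probably paired or otherwise constrained, and the mixed site is open and the better target. I would order the antisense oligo against the mixed-sequence site, refold the remaining RNA in the same way, and go ahead with RNase H cleavage this week.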